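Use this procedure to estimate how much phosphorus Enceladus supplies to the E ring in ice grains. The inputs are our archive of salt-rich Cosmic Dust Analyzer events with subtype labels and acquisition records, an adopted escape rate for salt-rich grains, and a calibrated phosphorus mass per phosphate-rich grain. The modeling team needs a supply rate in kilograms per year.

The rate scales directly with the phosphate-rich fraction, and taking that fraction from the full archive will probably make it nearly three times too small.

1. Separate impact-triggered from ion-triggered events. Ion triggering usually removes Na⁺, without which phosphate grains apparently go unrecognized as salt-rich. Chloride and carbonate grains are retained through their cluster peaks.
2. Test the association, since small counts can mislead. With an impact-triggered share f, typically about a third, all k phosphates fall in that group by chance with probability f^k. Use the binomial tail if there are exceptions.
3. If the association is strong, calculate p = k/N with both phosphate and salt-rich counts limited to impact-triggered events, where every subtype is recognizable.
4. Multiply p by the yearly grain escape rate and the phosphorus mass per grain. Carry through an exact binomial interval, because k is small.
5. Repeat with the unrestricted fraction for a conservative rate, because restriction overcorrects if phosphate grains favor impact triggering.
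6. Search ion-triggered events outside the class for peaks at 125, 165 and 187 u, because the loss is inferred from few detections.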